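# Testing a humanized receptor for reduced sensitivity

## A high agonist dose can hide the deficit

Adult male mice homozygous for tagged wild-type human MC4R reduce their feeding normally after about 200 pmol of intracerebroventricular α-MSH, yet fail to respond to a fifth of that dose, which still works in wild-type littermates. They also respond normally to 1 nmol of the synthetic agonist melanotan II, although they become obese on regular chow. A single strong dose can therefore pass a less sensitive line as a normal control.

Human MC4R is less sensitive to α-MSH than mouse MC4R, by roughly an order of magnitude for Gs activation in cells. The higher dose may hide this by driving both genotypes to their maximal response, but that has not been shown.

## Choosing the ligand and doses

Use the agonist the host makes, at a low dose that still works in littermates and a fivefold higher one. For MC4R in mice, use α-MSH. Mice lack β-MSH, and it misses the deficit even at the low dose.

Take 40 and 200 pmol as starting amounts, given into the lateral ventricle as 2 µL of 20 and 100 pmol/µL in artificial cerebrospinal fluid. A workable schedule is to inject two hours before lights off and measure food intake for five hours. Normalize to each mouse's intake over the same hours the day before.

Test the genotype-by-dose interaction, because significance in only one genotype does not establish a difference.

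## The two-dose check

Give knock-ins and littermates vehicle and both doses.

- If knock-ins respond less only at the low dose, conclude reduced sensitivity.
- If both respond maximally throughout, go lower.
- If the low dose fails in littermates, raise it.
- If knock-ins never respond, try a stronger agonist and examine surface expression.
- If submaximal responses match, accept normal sensitivity to that ligand.

If you cannot run this, treat sensitivity as unverified and keep wild-type littermates in every experiment. Normal receptor mRNA does not establish normal sensitivity.

Before attributing a deficit in your own line to species, compare both receptors in cells, since tags or lower surface expression could contribute. A direct G protein activation assay is a workable way to do so.

## Beyond homozygous MC4R males

Whether this masking occurs in females, untagged knock-ins or other humanized receptors is not established. Other receptors need their own dose range.

If you only need to show that the receptor works at all, one high dose is enough. If the line must serve as a normal control, run both doses of the host's agonist first.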